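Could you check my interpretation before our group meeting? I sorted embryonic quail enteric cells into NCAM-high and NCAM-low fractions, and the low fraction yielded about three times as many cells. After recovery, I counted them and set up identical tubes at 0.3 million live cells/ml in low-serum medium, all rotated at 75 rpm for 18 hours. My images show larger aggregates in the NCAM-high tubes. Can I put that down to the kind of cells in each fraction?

A hasty verdict would blame the unequal yields and throw away a sound comparison. Yield matters when each harvest goes into a fixed volume, leaving the richer one more crowded. Above roughly 0.5 million cells/ml, these cells tend to form smaller and much more abundant aggregates, which can mimic a difference between fractions. You seeded every tube at 0.3 million after recovery, so the yields never became a difference in density. Speed and duration match too.

Go ahead with the ordinary analysis. Code the images so that you measure blind, and apply one set of inclusion rules to at least 50 aggregates per fraction, noting small or loose clusters separately. Calculate a mean diameter for each fraction within each independent preparation. Then report the average paired difference with its confidence interval, treating preparations as your replicates.

If the difference holds across preparations, attribute it to cell composition. Larger aggregates are what one expects from a neuron-enriched, NCAM-high fraction, and you need no density correction or dilution series to say so.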